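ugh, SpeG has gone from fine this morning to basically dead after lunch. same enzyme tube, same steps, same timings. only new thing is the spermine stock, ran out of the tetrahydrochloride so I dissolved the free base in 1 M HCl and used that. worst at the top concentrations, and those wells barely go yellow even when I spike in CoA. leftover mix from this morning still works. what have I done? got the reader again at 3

Your new stock is almost certainly too acidic. Spermine takes up four equivalents of HCl, so a 100 mM stock leaves about 0.6 M acid spare. That overwhelms the buffer, slowing both SpeG and the DTNB reaction, hence the failed CoA spike.

Before 3:

1. Spot a top-concentration mix on pH paper, before any quench, alongside this morning's mix.
2. Titrate the stock to assay pH with NaOH and recalculate its concentration. This adds salt, so if you have spare free base, preferably dissolve it in water, adjust with HCl and make up to volume.
3. Spike CoA into a fresh top-concentration well with DTNB. It should turn yellow within seconds.

Rerun the affected wells with the morning mix as your positive control. Your enzyme tube is fine.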